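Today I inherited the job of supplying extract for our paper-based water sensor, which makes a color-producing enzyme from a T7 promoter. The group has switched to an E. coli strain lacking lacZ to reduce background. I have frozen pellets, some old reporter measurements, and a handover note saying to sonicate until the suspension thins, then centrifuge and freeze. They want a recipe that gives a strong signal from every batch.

The note gives no energy, so I cannot tell whether immediate freezing is sensible. It suits BL21 Star at optimal sonication, but at about double the dose, a run-off incubation recovers lost activity. I don't know whether our strain behaves alike, so I will split the first batch.

I will log joules per milliliter, add DTT to 3 mM, and clarify for 10 minutes at 12,000 × g and 4°C. One half gets flash-frozen. The other spends an hour at 37°C and is spun again before I freeze its supernatant.

That only answers the question at one dose, and the answer could flip at another. For the recipe, I need both treatments at my estimated optimum, half of it, and twice it, using exponential and stationary cells. I will measure our own soluble reporter in triplicate reactions, run for 20 hours at 30°C. Ratios of incubated to directly frozen yield will show where the hour pays, and ANOVA will test its interaction with energy. I will repeat the best combination independently before handing it over.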